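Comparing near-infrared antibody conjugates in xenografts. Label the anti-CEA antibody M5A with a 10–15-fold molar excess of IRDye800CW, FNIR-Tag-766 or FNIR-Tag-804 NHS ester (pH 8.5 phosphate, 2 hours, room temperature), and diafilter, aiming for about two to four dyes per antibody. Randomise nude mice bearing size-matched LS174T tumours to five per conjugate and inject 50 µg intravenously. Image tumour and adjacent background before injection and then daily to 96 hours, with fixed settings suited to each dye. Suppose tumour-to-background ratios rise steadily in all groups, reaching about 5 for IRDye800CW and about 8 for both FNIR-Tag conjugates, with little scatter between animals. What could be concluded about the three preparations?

NHS esters attach dye to antibody lysines, and diafiltration removes the unreacted dye. After injection, M5A accumulates on CEA in the tumour while unbound conjugate gradually leaves the blood and normal tissues, so contrast rises over several days. The attached dye influences this process through its charge and tendency to aggregate, which affect clearance and nonspecific uptake. IRDye800CW carries a net negative charge, whereas the FNIR-Tag dyes are designed to limit such interactions.

The dyes differ in brightness and are imaged with different settings, which might seem to undermine the comparison. However, each ratio divides tumour signal by background from the same image, so a factor that scales both equally cancels. Autofluorescence is low at these wavelengths, and the pre-injection images show how much it contributes. The groups also share the antibody, protein dose and target labelling range, and have randomised, size-matched tumours.

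All three preparations therefore localise to the tumours, and both FNIR-Tag preparations give better contrast than the IRDye800CW preparation in this model, by about 1.6-fold. With five mice per group and little scatter, a difference between 5 and 8 is convincing. The two FNIR-Tag preparations perform similarly on this measure. The higher ratio could reflect more tumour signal, less background or both, which the separate tumour and background time courses will help to distinguish. For contrast at 96 hours, either FNIR-Tag conjugate is the better choice.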